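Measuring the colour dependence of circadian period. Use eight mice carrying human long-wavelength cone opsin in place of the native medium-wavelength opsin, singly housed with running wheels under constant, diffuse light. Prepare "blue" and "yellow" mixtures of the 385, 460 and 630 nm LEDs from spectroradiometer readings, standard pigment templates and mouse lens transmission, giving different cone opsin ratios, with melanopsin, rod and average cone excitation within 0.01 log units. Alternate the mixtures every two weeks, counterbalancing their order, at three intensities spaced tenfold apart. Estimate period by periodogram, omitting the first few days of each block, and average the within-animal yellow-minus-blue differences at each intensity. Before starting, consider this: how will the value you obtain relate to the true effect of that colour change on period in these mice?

The mean yellow-minus-blue difference should estimate the true colour effect at each intensity. Each mouse is its own control, counterbalancing spreads age and order effects across both colours, and omitting the first days removes the main transients.

What could undo this is an imperfect match. Constant light lengthens mouse period as it gets brighter, so a mixture that excited melanopsin or rods more strongly would mimic a colour effect, and templates and lens data only approximate each animal. However, period typically changes by roughly a few tenths of an hour per tenfold increase in intensity. At 0.5 hours per log unit, a 0.01 log mismatch contributes about 20 seconds. Even a real mismatch ten times larger contributes only about three minutes, comparable to the uncertainty of a period estimated from one block. The three intensities will supply the actual slope for these mice.

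The straightforward reading holds. The value should lie close to the true effect, with precision limited mainly by variation among the eight animals and between blocks.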